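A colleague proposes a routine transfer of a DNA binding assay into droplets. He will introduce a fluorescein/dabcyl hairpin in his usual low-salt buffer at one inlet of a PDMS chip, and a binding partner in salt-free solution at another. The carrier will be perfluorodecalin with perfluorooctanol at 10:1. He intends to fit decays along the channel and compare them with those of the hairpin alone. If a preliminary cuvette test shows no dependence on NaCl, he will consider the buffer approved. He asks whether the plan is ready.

**Review:** The plan needs one major revision, which is to raise NaCl to 150 mM. His preliminary test will pass, because this hairpin's cuvette decay is the same at low salt as at 150 mM. In droplets with his carrier, however, the decay does depend on salt, and at low salt it departs from the cuvette decay. His hairpin-only control would therefore be distorted, and he could mistake that for the molecule's ordinary state. With 150 mM NaCl, the formats agree, and equilibrated samples give steady decays along the channel.

He should begin by preparing the hairpin at 1 µM in 25 mM Tris (pH 7.5), 150 mM NaCl and 0.2 mM MgCl2. He should then put the partner in the same buffer, along with any other aqueous feed. Correcting only the DNA syringe would leave the salt-free stream to dilute the NaCl on merging. Before collecting data, he should confirm that the partner still binds, as added salt can change its interaction with DNA.

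Only if the assay requires less salt does he need a longer route. He would take one equilibrated preparation of folded hairpin in the desired buffer, measure part in a cuvette and part in droplets on one instrument, and repeat the readings. Any gap in lifetimes or amplitudes larger than the repeat scatter shows that the droplet format is interfering. The first thing to try then is a surfactant intended to keep biomolecules off the water-oil interface. Since that is not a proven remedy for this distortion, the paired measurement would have to be done again.

I recommend dropping the cuvette salt test as grounds for approval and going ahead with 150 mM NaCl in both streams.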